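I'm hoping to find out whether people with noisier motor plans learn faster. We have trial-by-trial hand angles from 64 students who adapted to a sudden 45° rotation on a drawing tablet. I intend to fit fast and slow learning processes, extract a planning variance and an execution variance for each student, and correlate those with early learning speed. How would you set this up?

First let fast planning variance grow with the fast state: s² + κ²x_f². Assuming constancy can misassign planning noise to execution, distorting your correlation. Fit each student by Kalman-filter likelihood, alongside constant-noise and error-dependent execution-noise alternatives.

Evidence for scaling is modest, so check it. Subtract noise-free trajectories, average lag-one autocovariance across students in 21-trial windows, and compare with each model's simulations. An early rise favours planning noise and a dip favours execution noise, usually more clearly than AIC. If scaling wins, correlate s² and κ separately, since learning itself raises planning variance.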